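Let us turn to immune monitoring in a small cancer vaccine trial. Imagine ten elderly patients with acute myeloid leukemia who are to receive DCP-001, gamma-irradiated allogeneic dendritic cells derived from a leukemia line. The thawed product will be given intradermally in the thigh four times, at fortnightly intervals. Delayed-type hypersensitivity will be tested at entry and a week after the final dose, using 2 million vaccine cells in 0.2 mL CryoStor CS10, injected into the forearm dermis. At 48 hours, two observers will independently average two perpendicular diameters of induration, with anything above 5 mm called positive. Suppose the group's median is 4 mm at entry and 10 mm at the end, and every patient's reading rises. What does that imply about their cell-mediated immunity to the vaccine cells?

It implies that their cell-mediated reactivity to the vaccine cells has increased over the course of vaccination. Induration at 48 hours mainly reflects antigen-experienced T cells recruiting macrophages into the dermis, and the median has moved from below our threshold to twice that value. Each patient serves as their own comparison, and ten rises out of ten would occur by chance only about once in a thousand trials if rises and falls were equally likely. A 6 mm shift is also well beyond the millimetre or two by which we would expect careful observers to disagree.

We might wonder about the vehicle, since CS10 contains 10% DMSO, which can irritate skin. It could contribute to the small reaction at entry. To explain the rise, however, it would have to irritate much more on the second occasion, and we inject the same volume of the same formulation into the forearm both times. The wheal and flare it provokes also largely fade within hours, whereas we measure firm swelling two days later. Testing away from the vaccinated thigh further means that we are reading a systemic response, rather than lingering inflammation from the doses.

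We can therefore conclude that these patients, despite their age and disease, developed stronger delayed-type hypersensitivity to DCP-001. That response is to the whole allogeneic cell product, including its foreign HLA molecules, and identifying the individual targets would be a job for antigen-specific T cell assays.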